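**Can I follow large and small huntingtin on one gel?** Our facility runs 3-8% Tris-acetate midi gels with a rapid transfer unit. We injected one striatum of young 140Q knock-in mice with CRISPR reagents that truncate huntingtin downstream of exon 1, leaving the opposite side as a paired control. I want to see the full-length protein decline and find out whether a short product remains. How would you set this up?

Use nitrocellulose transfer packs and mEM48, titrated from 1:50, with a repeat-matched exon 1 lysate and wild type on every gel. PVDF risks losing the short product, and 1C2 may not detect endogenous amounts despite all those glutamines. mEM48 picks up both soluble fragment and aggregates, so transfer the well region too.

On your Tris-acetate gels, search near 100 kDa, guided by the control. The same species runs near 50 kDa on Tris-glycine gradients, even from substantially longer alleles. Findings vary by laboratory, so compare membranes and antibodies on your unit first.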